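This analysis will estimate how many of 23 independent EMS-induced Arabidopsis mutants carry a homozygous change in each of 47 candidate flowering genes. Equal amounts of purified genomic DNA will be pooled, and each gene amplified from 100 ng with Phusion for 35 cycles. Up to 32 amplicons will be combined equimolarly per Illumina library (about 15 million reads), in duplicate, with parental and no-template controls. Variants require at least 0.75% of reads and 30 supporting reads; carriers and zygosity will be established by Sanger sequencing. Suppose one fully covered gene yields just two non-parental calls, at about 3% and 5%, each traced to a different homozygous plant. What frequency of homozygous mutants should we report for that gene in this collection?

One homozygous plant among 23 should contribute about 4.3% of the reads, and a heterozygote about 2.2%. Your calls at 3% and 5% are both reasonable for single homozygotes, given modest differences in DNA quantification and amplification. The 3% call alone would be ambiguous, but Sanger sequencing settles its zygosity. It also rules out polymerase or sequencing error as the source of either call.

The remaining question is whether you could have missed a third carrier. To fall below 0.75%, a homozygote would have to be underrepresented nearly sixfold, far beyond the spread you see and unlikely with equal amounts of purified DNA. Sampling is no constraint either: 100 ng contains roughly 30,000 haploid genomes from each plant, and 15 million reads over 32 amplicons should give thousands-fold coverage. A primer-site mutation or large deletion could hide an allele, but primers present a tiny target and EMS overwhelmingly causes point mutations. Two plants sharing one variant is also improbable for independent mutants, and should give a frequency nearer 9%.

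You should report 2 of 23 plants, or about 8.7%, as carrying a homozygous change in the sequenced region of that gene. Use the confirmed plant count, since the read percentages only approximate each plant's share of the pool. That figure describes this collection, and whether either change causes a flowering phenotype is a separate question.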